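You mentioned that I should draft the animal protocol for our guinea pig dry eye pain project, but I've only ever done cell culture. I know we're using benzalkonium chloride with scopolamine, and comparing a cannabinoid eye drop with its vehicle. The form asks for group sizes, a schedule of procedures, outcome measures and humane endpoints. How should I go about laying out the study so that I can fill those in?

Lay it out as one animal's timeline from arrival to euthanasia, then copy each procedure into the form. Allow three weeks for induction. Around day 10, corneas are typically injured and numb, becoming hypersensitive by about day 21 despite continued dosing, so an early baseline can miss the pain. Timing may vary, so confirm it and the doses in a small pilot.

- Use three groups: healthy with vehicle, dry eye with vehicle, and dry eye with cannabinoid. Start from 10 each, plus 10% for losses and six pilot animals. Justify this by power calculation, counting animals rather than eyes. Ten detects about 1.3 standard deviations at 80% power.
- Allow one week for acclimation and one for handling and baselines before induction. Retest on day 21, randomizing once edema and ulcers have largely resolved, dryness persists and sensitivity exceeds controls. Treat on days 22 to 35, and continue inducing so recovery doesn't hide an effect.
- Pilot 0.2% benzalkonium chloride in both eyes three times daily, plus 0.5 mg subcutaneous scopolamine hydrobromide four times daily for 350 g animals, agreed with your vet. Give 10 microliter treatment drops twice daily, an hour or more after benzalkonium.
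- Make eye closure on masked video the primary outcome. Add weekly corneal sensitivity, tear measurement and fluorescein staining, in that order, and terminal histology. Lower sensitivity counts as relief only without corneal deterioration.
- Specify euthanasia for deep ulceration, perforation, 15 to 20% weight loss or unrelieved pain. Reduced eating, scant droppings, bloating or constant eye closure need same-day veterinary review. List early edema and ulcers as expected effects needing daily checks and veterinary monitoring.

Check weight and droppings daily, because scopolamine can cause gut stasis. Explain why routine analgesia would confound the results, name a rescue analgesic, and get the vet's review and handling training before submitting.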